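A thousand bases on either side is the customary margin when known genes are exported to train gene-finding programs. That margin can make SNAP noticeably worse at locating coding segments while leaving GlimmerHMM about level. The reason is unknown, but one export evidently handicaps them unequally.

My other reading concerned ATP-splitting enzymes. Leaving ADP out of every purification looks fair, yet it can make a mutant seem unable to bind its partner, possibly because that variant needs ADP for stability. Both comparisons partly measure how well each candidate tolerates the default.

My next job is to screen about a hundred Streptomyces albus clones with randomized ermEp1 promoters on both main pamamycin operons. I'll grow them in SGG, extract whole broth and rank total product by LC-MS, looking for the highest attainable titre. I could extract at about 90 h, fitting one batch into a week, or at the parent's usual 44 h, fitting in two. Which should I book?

I'd be imposing one value on a varied collection, and so selecting partly for fit to that value. The clones are my programs or mutants, and 44 h is my thousand-base margin or ADP-free buffer. It suits the parent, so I could lose better clones that run later. Trying every clone at every setting, as one can with two programs, would be too laborious, so the first pass has to rely on what's known about these promoters.

Despite their constitutive label, ermEp1 derivatives can hold back pamamycin onset from about 12 h to 24 h and keep product accumulating for days longer. Later transcription is probably responsible, though that's unproven.

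I'll book 90 h. The shortlist and parent then get triplicate time courses, sampled every 12 h to at least 96 h and on to a plateau, to set individual harvests. I'll measure timing and strength with reporters, and examine balance against single replacements, since the strongest pair needn't make the most.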